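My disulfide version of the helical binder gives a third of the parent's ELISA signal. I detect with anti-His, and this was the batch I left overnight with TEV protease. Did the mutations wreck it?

Probably not. The likeliest explanation is that TEV removed the His tag from much of this batch, so your antibody misses binder that may be binding perfectly well. The remaining signal could simply come from the uncut fraction.

These are the causes I'd consider, in order:

1. The tag is gone. This applies if the TEV site lies between the tag and the binder. Run the treated batch, uncut material and parent at equal loading on a Coomassie gel and an anti-His blot. A slightly smaller band with little His signal confirms it. Ignore any band near 27 kDa from TEV itself, which is usually His-tagged. The fix is to use uncut protein or detect another way.

2. The disulfide is open or mispaired. TEV buffers often contain DTT or TCEP, which can reduce it overnight. Look for dimers on a nonreducing gel, and check for free thiols with Ellman's reagent after desalting. To reoxidize, dialyze at about 0.1 mg/mL into pH 8 buffer overnight, then isolate the monomer by gel filtration. For future digests, 3 mM reduced and 0.3 mM oxidized glutathione keeps TEV active while generally sparing disulfides.

3. You loaded less binder than you thought. Leftover protease and cut tag inflate the concentration reading, and some protein may have precipitated overnight. Spin the sample and compare band intensities on the same gel.

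4. The mutations really did cost affinity. This becomes plausible if tagged, oxidized monomer still binds poorly. In that case, try the cysteine pair at a few other sites that spare the binding residues. Measure each, since even a distant crosslink may shift the helices and change affinity.

The deciding experiment is to titrate uncut variant and uncut parent on one plate, in threefold steps from about 1 µM, and compare EC50 values. If you only have cleaved material, let it compete against a fixed, subsaturating amount of tagged parent, with cleaved parent as the comparison. Pass both cleaved samples back over nickel first to remove uncut protein. Similar competition curves mean the mutations are fine.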